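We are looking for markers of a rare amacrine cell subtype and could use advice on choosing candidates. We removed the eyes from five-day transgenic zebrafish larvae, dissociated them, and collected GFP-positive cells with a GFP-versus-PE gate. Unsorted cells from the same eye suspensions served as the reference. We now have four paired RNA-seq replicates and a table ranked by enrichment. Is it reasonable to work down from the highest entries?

You started from isolated eyes, which makes that a sound choice. When entire larvae are dissociated, stray pancreatic cells can enter the gate and their plentiful enzyme transcripts can bury true markers. Your dissection left the digestive organs behind, so they cannot contribute.

Proceed with a paired differential expression test, keep significant genes with solid counts, and move obvious dissociation responses down the queue. Then take the most enriched remaining genes to in situ hybridization on retinal sections, checking for overlap with GFP.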